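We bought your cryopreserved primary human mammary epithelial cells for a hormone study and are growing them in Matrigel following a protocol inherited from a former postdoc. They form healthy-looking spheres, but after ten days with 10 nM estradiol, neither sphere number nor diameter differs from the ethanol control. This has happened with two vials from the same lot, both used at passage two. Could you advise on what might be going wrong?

The likeliest explanation is that the cells have little or no estrogen receptor alpha. Primary mammary epithelial cells typically lose it during expansion on plastic, even by passage two, and Matrigel rarely restores it. Another vial probably won't help.

To check, stain for the receptor and measure PGR and GREB1 by qPCR after 24 hours of estradiol, alongside hormone-deprived T47D cells. If those fail too, replace your estradiol stock.

If the receptor is present, your medium may be masking the response. Go phenol red-free, omit pituitary extract, reduce EGF and charcoal-strip any serum for three days before dosing. Sphere size and number can also miss a real response, so trust the transcripts.

If it is absent, switch to uncultured breast tissue fragments, or T47D if a cancer line suits your question.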